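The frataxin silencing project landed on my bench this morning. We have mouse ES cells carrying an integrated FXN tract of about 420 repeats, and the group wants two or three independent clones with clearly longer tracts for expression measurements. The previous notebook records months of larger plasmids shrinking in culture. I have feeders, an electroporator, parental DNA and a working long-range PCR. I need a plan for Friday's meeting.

I will make one double-strand break beside the tract with wild-type Cas9 ribonucleoprotein. A nickase tempts me because clean flanks would simplify the expression work, but its success at C9orf72 does not predict success at FXN, where I could end up with no expansions.

I need a guide cutting unique sequence some 15 bp away, ideally with a second to test separately on the other side. Each electroporation gets two million cells and a preformed complex of 120 pmol protein and 230 pmol guide, with no donor or selection. Cells go onto feeders, then gelatin on day two, and I pick on day ten.

Most clones will look parental. At roughly 3%, picking 300 should give about nine with gains of 100 repeats or more. That estimate is shaky and results elsewhere are mixed, so I will check my first plate against untreated subclones.

I will count larger PCR products, never missing ones, and confirm them with long reads. After sequencing both flanks, I will bank cut, unexpanded siblings so that indel effects are not mistaken for length effects.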